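A head movement of just over half a millimetre can get a frame dropped from a functional brain scan. Average the motion in the surviving frames, and even a fidgety participant may appear calm, because the evidence was the reason for dropping the others.

In soil analysis, minerals separated in a dense salt solution are often rinsed before their carbon is measured. The rinses carry carbon off, probably by loosening particles and dissolving organic matter. By different routes, both sensible precautions lower the quantity that is about to be reported.

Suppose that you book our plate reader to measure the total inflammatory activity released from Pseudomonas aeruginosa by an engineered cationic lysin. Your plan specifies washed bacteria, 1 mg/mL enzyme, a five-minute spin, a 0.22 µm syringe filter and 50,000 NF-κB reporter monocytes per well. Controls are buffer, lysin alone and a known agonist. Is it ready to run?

Your precaution is the filter, aimed at bacteria as the rinse is aimed at salt. Its unintended catch may be inflammatory debris aggregated by the lysin. You could report little or no activity while every control behaved perfectly.

We would revise it first, because this filtration can reduce a lysin supernatant's NF-κB signal to baseline. Only one enzyme and strain support that warning, so determine your own loss. Soil salt can simply be left in, but live bacteria can kill monocytes, so omitting the filter requires a sterility check. Plate 100 µL of each fraction, neutralising the lysin, and require no colonies after overnight incubation or longer at 37°C. Make unfiltered supernatant your main sample, with matched filtrate and whole lysate beside it. If filtering or spinning lowers the response, report the less processed sample.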